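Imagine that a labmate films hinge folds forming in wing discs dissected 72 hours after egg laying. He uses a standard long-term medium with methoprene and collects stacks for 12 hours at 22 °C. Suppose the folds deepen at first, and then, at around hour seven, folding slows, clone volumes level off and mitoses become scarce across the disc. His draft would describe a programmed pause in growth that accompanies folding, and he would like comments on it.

These movies would not separate a programmed pause from discs faltering in culture. Before making the claim, he should test adenosine deaminase (ADA). Practical experience indicates that it improves long cultures of young discs, though whether it can lift a stall like this one is an open question.

On each of two days, he should allot sibling discs to ADA or vehicle, drawing all medium from the same batch. The dose is 8.3 ng/ml, which is 41.5 µl of a newly made 10 µg/ml dilution in 50 ml. Methoprene can be dropped from both groups, as it showed no appreciable benefit at this age. He should then compare mitoses or clone volume growth at 8–12 hours.

If only the ADA discs keep growing, the pause depended on the medium, and he should refilm with the enzyme. If both groups grow well, ADA is optional and the pause has not held up. If both stop, he should look into enzyme activity and dose, dissection damage, mounting, light exposure and base medium. For now, he should take the programmed pause out of the draft and run the sibling comparison.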